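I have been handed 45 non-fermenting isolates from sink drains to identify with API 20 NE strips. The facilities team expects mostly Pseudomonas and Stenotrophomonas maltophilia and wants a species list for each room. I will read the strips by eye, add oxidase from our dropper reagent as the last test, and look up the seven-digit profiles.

Oxidase goes into this code just as it does in MicroScan, so one positive could change the name. S. maltophilia can read differently between products, which ordinary controls won't show me. I need a second brand, and I'll try both on about ten known S. maltophilia plus the controls. Whichever reads those isolates as negative while catching the positive control will decide conflicts. I'll recheck suspect positives with the other brand, keep any that both confirm, and look up revised profiles with the strip reactions untouched. Evidence is sparse, so I'll log how often the brands differ.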